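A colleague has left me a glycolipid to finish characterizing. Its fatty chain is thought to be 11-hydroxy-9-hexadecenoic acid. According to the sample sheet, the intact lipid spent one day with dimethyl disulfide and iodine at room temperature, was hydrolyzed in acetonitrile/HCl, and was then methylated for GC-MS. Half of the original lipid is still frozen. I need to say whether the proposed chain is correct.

The order of operations matters most here. A free allylic alcohol mainly forms the ordinary bis(methylthio) adduct, but that adduct does not survive this hydrolysis. Its absence at mass 378 would therefore say nothing against the proposal.

I expect over half the mixture to be two allylic thioethers of mass 314, with small amounts of tris(methylthio) compounds at 408 and dienes at 266. Acetylating beforehand wouldn't help, since the acetate gives mainly those same thioethers even with four days of reaction.

The proposed allylic unit has flanking groups of mass 71 and 157. Each plus 86 gives my thioether targets, m/z 157 and 243. Each plus 60 gives the tris targets, 131 and 217. I'll compare the front and tail of each peak and record unresolved isomers as mixtures.

A match only identifies carbons 9 to 11. The frozen half must be hydrogenated over Adams' catalyst first, then hydrolyzed, acetylated and methylated. If alpha cleavage puts oxygen on carbon 11, I can report the 9,10 double bond.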